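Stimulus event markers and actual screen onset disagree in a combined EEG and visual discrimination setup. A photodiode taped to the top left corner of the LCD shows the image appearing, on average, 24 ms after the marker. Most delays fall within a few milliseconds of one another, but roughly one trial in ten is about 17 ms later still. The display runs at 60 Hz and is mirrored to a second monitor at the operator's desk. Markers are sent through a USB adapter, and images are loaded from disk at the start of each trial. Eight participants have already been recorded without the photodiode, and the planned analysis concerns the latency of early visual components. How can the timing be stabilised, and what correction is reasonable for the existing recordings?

The extra 17 ms is one missed refresh at 60 Hz, on top of a fairly constant delay that you can subtract. The eight recordings should still be usable.

The likeliest causes of missed frames are disk loading and mirroring. Preload images as textures before each block, and run a single fullscreen display with vertical sync on. If the operator needs a copy, use a powered hardware splitter. Send the marker immediately after the screen flip, using callOnFlip in PsychoPy or the line after Screen('Flip') in Psychtoolbox. The USB adapter is a weaker suspect, although some serial adapters have a 16 ms latency timer worth setting to 1 ms. Logged flip times help separate the causes: late flips implicate loading or drawing, while punctual flips with late light implicate mirroring or the display pipeline.

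Before changing anything, record several hundred photodiode trials on the original setup, with the diode where the stimulus appeared. LCDs refresh from top to bottom, so the centre changes about 8 ms after the top corner. Then make one change at a time, running about 200 trials each to see which removes the late cluster. Keep the photodiode on an auxiliary EEG channel from now on, so you can align every trial even if some frames still slip.

For the existing recordings, move the markers later by the mean delay at the stimulus position, probably about 32 ms for a central image. Your 24 ms average already includes roughly 1.7 ms from the late trials, so don't add that again. Unless your logs identify those trials, you cannot correct them individually, but they should only slightly broaden and reduce the averaged P1 and N1.

Within-participant latency comparisons remain sound provided missed frames were equally common across conditions, so check that in the calibration run, especially if image file sizes differ. Report the correction and confirm that the effects look similar in the original eight and later participants.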